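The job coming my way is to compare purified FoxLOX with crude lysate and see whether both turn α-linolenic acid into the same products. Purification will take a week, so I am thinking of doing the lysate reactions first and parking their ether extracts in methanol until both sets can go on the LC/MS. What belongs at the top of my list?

First I'll divide a new extract: one part for immediate LC/MS without methanol anywhere, one held in methanol, and one in dry acetonitrile at matching temperature. I'll read the held parts after minutes and several days, watching the free acids at negative-mode m/z 323.

Methanol handling leaves these extracts with two equally abundant 9-methoxy-16-hydroxy trienes, so parked samples could suggest a false difference between my preparations. If only methanol brings up the pair, I'll ban it for both sets and begin by measuring each on its extraction day.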